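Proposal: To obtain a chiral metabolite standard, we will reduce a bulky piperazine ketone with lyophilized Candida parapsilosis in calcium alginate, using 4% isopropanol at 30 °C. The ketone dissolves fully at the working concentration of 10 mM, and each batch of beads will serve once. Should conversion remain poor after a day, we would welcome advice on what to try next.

Review: Poor solubility is the usual suspect with a bulky substrate, but yours is already dissolved. I would look instead at a choice that the proposal treats as mere packaging. Whatever sets a gel also becomes part of the catalyst's surroundings, and can affect how far a slow reaction gets. Here that is calcium, and a disappointing yield could lead you to abandon a capable yeast when only the beads needed changing.

Fresh zinc-alginate beads of this yeast can take sluggish ketones, including amine-bearing ones, substantially further than calcium beads. The evidence comes from one strain, and the reason is untested. Zinc may support the zinc-containing reductase, or the gel may differ in permeability. Its known drawback is faster decline on repeated reuse, which your plan never calls for.

Make zinc your next attempt, or better still your first. Drip half of the slurry into chilled 2% w/v zinc chloride and half into 2% calcium chloride. Cure both for 12 hours and wash three times with 50 mM Tris, pH 7.5. Run each at 0.3 g beads per mL, measure conversion at 2, 4, 8 and 24 hours, and confirm enantiomeric excess before preparing the standard.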